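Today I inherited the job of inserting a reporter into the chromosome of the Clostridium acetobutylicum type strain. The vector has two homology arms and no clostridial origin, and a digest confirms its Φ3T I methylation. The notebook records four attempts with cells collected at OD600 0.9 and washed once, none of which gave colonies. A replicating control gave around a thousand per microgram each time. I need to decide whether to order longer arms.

I should first move the harvest to OD600 0.2–0.25. Integration needs both uptake and rare recombination, so with my control near 10³ per microgram, even a sound construct could leave empty plates. Redesigning it can wait.

To collect enough young cells, I'll grow 320 mL anaerobically, about five times the usual volume. They get two washes in ice-cold anaerobic sucrose-phosphate buffer, resuspension in 1.6 mL and DMSO to 10%. I'll chill 590 µL with at least 10 µg of methylated vector for two minutes, then pulse across 4 mm at 2.0 kV, 25 µF and infinite resistance. After four hours or more in 10 mL of 2×YTG at 37°C, I'll pellet and plate everything. Even good cells should give only 10–20 integrants.

Efficiency could rise by roughly three orders of magnitude, but the evidence is thin and other groups' experience varies. My check is the replicating control, calculated as colonies ÷ (micrograms × fraction plated). If that hasn't moved, I'll recheck the harvest reading and methylation before blaming the arms.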